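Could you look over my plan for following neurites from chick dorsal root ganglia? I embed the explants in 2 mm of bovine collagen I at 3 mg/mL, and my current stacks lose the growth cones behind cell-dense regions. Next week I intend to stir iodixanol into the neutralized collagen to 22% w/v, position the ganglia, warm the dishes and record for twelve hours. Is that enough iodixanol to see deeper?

Set the collagen around the ganglia first, and soak the iodixanol in afterward. Your concentration is reasonable, but expect the premix to stay liquid. Collagen gels by assembling into fibrils, and as little as 3% iodixanol can prevent that. The protein is not denatured, and it can gel again once the iodixanol is dialyzed out.

The inhibition rests on limited evidence from bovine collagen, and effects on finished fibrils are unmeasured, so begin without tissue. Prepare one ordinary gel, one soaked after setting and one premixed. Tilt them or use a rheometer, since an index-matched gel can look clear while still being solid. If only the premix fails, iodixanol is the likely cause. Make sure the soaked gel lasts through your twelve hours.

Then prepare the explants as follows.

1. Neutralize the collagen on ice at 1x salt. Transfer the ganglia in iodixanol-free medium, and cast as thinly as they allow.
2. Give the dishes 30–60 minutes at 37°C, until the collagen is cloudy and stays put when tipped.
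3. Cover with isotonic medium containing 22% w/v iodixanol. The index is approximately 1.335 + 0.0016 × percent iodixanol, or 1.370 here.
4. Replace that medium two or three times, because water from the gel dilutes it. Equilibration takes roughly thickness squared divided by diffusivity, so budget four hours for 2 mm.
5. Adjust toward 1.37–1.375, using a refractometer and the sharpness of deep growth cones.
6. Record with iodixanol still in the bath, and compare survival and outgrowth with untreated explants.

Should you ever need iodixanol present during setting, switch to covalent curing. Combine 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, and test 405 nm doses around 500 mJ/cm². That matrix may not be fibrillar, which matters for neurite guidance. With either route, measure stiffness after equilibration.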